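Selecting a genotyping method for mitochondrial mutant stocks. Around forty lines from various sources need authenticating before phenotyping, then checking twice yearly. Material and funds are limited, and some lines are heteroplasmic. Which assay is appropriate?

Sequence the whole mitochondrial genome of each line once, then use targeted amplicon deep sequencing for the twice-yearly checks. The first pass confirms the mutation and reveals background differences and unreported variants, which matter with stocks from several sources. The follow-up measures heteroplasmy cheaply, without a separate probe for every allele.

Assuming animal mtDNA, amplify two overlapping long-range PCR products from about 10 to 20 ng of total DNA each, barcode them, and pool all forty lines in one small Illumina run. Aim for at least 1,000-fold coverage, which supports heteroplasmy calls down to about 2%. Long amplicons also reduce interference from nuclear copies of mtDNA. For yeast, use shallow whole-genome sequencing, since its AT-rich mtDNA amplifies poorly.

For monitoring, amplify 150 to 250 bases around each mutation, using about 25 cycles and a proofreading polymerase, and aim for a few thousand reads. Include wild type, a water blank and a known mixture, and check that rho-zero DNA, if available, gives no product.

Sanger sequencing is sufficient for homoplasmic lines, but misses minor alleles below roughly 15 to 20%. If many lines share a few mutations, pyrosequencing or digital PCR may be more economical, and PCR-RFLP will do for rough estimates, although heteroduplexes bias it. Measure deletions by digital PCR or qPCR, comparing deleted and retained regions, because long-range PCR favours the shorter molecule.

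None of this authenticates the nuclear background, so add STR profiling for human cell lines or strain markers for other stocks. Freeze early stocks and reference DNA, and return to them if mutant load shifts by more than about ten percentage points. Also save a sample from every phenotyping experiment, because heteroplasmy can drift well within six months.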